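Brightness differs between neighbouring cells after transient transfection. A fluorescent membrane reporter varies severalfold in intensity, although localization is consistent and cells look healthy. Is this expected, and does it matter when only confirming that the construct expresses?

Yes, this is expected, and it doesn't matter for confirming expression. Cells take up different amounts of plasmid and start expressing at different times, so severalfold variation is routine. With consistent localization and healthy cells, you can go ahead.

If you want an image for your records, take one representative field and one of untransfected cells at the same settings, which shows that the dimmer cells are above autofluorescence. For any later measurements, choose low to moderate expressers and avoid saturated pixels, since heavy overexpression can back membrane proteins up in the ER.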